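How much does a control prove by passing one test? A DNA strand used as an inactive comparator in immunology can leave stimulated mouse cells' interferon output almost unchanged while driving up another signal, IL-6. Nobody knows why, and someone watching only interferon would miss it.

Artificial saliva offers similar false comfort. Sheets of mouth cells stay fully viable in it, yet can release far more of the inflammatory signal IL-8, again for unknown reasons, obscuring the effects of dissolved products. Both controls look idle on one measure and are busy on another.

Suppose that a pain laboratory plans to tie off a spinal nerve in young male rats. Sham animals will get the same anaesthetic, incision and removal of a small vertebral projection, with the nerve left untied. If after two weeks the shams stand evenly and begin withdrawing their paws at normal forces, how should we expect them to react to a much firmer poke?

Once more, a substantial procedure is being cleared on one measure for use on another, where any hidden activity would distort the comparison. Normal withdrawal is this experiment's reassuring viability test. If surgery heightens stronger reactions, the nerve-injured rats will look less abnormal than they are.

Analogy can't say whether it does, but such shams can in fact still overreact on the operated side at two weeks. Results differ among laboratories, so expect the possibility and check. Before surgery and on day 14, press the paw with filaments up to 100 g, grading reactions from 0 for none to 4 for licking or biting. Measure the area under that curve beyond the original withdrawal threshold, and compare its change with the change in rats that have never had surgery.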